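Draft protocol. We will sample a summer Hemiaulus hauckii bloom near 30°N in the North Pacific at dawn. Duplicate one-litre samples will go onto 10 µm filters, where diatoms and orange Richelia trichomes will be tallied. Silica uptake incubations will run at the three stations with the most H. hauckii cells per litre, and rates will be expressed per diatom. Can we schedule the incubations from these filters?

Comments. Tallying by one colour invites a familiar error, in which other forms of the target pass as absent. In these blooms Richelia can fluoresce red and stay hidden on filters, so counting it properly takes live cells gently crushed on glass. The orange tally may well be far too low.

That error can affect a decision only if the symbiont number enters it. Your station ranking and your rates both use diatom numbers alone, and filters are the normal way to obtain those. A host counts once whether it looks occupied or empty, so go ahead.

1. Filter the duplicate litres and record their exact volumes.
2. Count H. hauckii cells and average the densities.
3. Schedule incubations at the three highest stations.
4. Divide uptake per litre by diatoms per litre.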